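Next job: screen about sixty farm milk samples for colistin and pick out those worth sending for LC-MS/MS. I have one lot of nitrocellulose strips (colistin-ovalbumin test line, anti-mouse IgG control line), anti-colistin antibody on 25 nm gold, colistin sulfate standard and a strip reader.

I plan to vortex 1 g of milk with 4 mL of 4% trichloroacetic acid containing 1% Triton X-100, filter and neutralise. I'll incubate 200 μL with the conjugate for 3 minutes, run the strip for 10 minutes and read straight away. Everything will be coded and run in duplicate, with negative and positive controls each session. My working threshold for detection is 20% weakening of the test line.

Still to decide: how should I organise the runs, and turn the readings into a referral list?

The main question is whether colistin-free extract could weaken the test line by 20%. Residual acid, salt or Triton can alter binding and flow, but precipitation removes most protein, filtration removes much of the fat, and neutralisation deals with the acid. Remaining reagent effects largely cancel against identically extracted blank milk. Differences between farms are unlikely to reach 20% after fivefold dilution, and an occasional false positive costs only a confirmation.

The plan is therefore sound. Begin with several known negative milks and a colistin series spiked before extraction, to establish what concentration gives 20% weakening and that it meets the required limit. Then run about six randomised batches of ten samples, each with extracted blank milk and milk spiked at that limit. Neutralise to the same pH and volume, and stagger starts to keep the timings exact.

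Calculate weakening as 100 × (1 − sample test signal / mean session blank signal). Repeat strips lacking a control line and batches whose controls fail. Refer samples averaging at least 20%, strongest first. Retest duplicates that straddle the threshold, referring any that remain ambiguous. Send retained original milk, including a few negatives, and report positives as presumptive until LC-MS/MS confirms them.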